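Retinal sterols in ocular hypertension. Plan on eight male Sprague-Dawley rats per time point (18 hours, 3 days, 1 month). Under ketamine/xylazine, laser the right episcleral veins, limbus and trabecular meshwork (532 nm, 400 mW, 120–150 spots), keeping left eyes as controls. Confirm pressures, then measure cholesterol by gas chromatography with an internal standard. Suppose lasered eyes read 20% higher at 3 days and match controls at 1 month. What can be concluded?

Each rat supplies its own control, so diet, age and anaesthesia are shared between eyes, and the internal standard corrects for extraction losses. Analyse the eight paired differences at each time, alongside the pressure readings.

The left retina may not be entirely undisturbed, since injury to one eye can activate glia in the other. Any such response should be much weaker than that in the lasered eye, however, and a cholesterol shift in the same direction would shrink the 3-day difference, making 20% slightly conservative. To produce a false recovery at 1 month, the untreated retina would have to gain about as much cholesterol as the injured one. Most retinal cholesterol sits in structural membranes, and mild glial activation is unlikely to enlarge that pool by a fifth. Such a gain would also appear as a rise across time points in the left-eye values already being collected. The fellow eyes are suitable controls for this measurement.

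Provided the paired difference is statistically supported and pressure rose as intended, conclude that laser-induced ocular hypertension is accompanied by a transient increase in retinal cholesterol, about 20% at 3 days, with a return to control levels by 1 month. The assay measures the amount present, so it leaves open whether synthesis, uptake or clearance changed. The finding is an early, reversible disturbance of retinal cholesterol balance.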